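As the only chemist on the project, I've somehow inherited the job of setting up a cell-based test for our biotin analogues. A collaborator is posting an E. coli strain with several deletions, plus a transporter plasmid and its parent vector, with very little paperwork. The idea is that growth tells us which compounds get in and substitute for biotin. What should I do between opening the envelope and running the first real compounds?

First secure the strain, then show that its growth depends on added biotin. Ask today for the genotype, plasmid maps, antibiotics, inducer and growth recipe. A strain lacking both biotin synthesis and uptake may need high biotin or a precursor just to survive.

On arrival, streak it on the recommended medium and freeze an overnight culture in 15 to 20% glycerol at −80 °C. Get both plasmids fully sequenced, transform each separately, and freeze those strains too. An afternoon with a microbiologist will help enormously.

For the assay, use M9 glucose with any required supplements, or glycerol if induction uses arabinose. Carryover is the main trap, so wash cells three times, starve them of biotin for several hours, and start at OD600 0.005. Test both strains with no biotin and tenfold steps from 1 pM to 10 µM, in triplicate at 37 °C for 24 to 48 hours. The zero should stay flat and the transporter should reproducibly lower the biotin requirement. If the zero grows, starve longer and use fresh medium and disposable plastics.

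Alongside, compare both with the plasmid-free strain in ample biotin without antibiotic, reading about every six minutes. Occasionally an empty vector harms its host, for example by activating a dormant phage, making the transporter look beneficial. If only the vector culture stalls or dips early, ask your microbiologist for a plaque assay and try an inactive transporter as the control.

Finally, check your analogues for residual biotin, since 0.01% at 10 µM supplies 1 nM, enough to support growth. Include solvent controls and analogue plus biotin wells to reveal inhibition. No growth could mean either failed uptake or failed use, which LC-MS of washed cells can help distinguish.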